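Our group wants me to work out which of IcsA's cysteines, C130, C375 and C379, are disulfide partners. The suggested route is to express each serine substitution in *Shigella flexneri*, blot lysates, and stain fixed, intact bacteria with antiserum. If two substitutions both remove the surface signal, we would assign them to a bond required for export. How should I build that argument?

The export claim would fail. C375S and C379S both get out, although at least one antiserum detects them only on blots and leaves fixed cells dark. Matching darkness might suggest partners, but demonstrates neither a bond nor a transport block.

I'll compare proteinase K digestion of intact mutants with wild type, ensuring that a protease-sensitive periplasmic marker survives, and blot filtered, concentrated medium for passenger. Normal digestion plus shedding will mean exported. For the bond itself, I'll use nonreducing peptide mapping and keep staining out of the assignment.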